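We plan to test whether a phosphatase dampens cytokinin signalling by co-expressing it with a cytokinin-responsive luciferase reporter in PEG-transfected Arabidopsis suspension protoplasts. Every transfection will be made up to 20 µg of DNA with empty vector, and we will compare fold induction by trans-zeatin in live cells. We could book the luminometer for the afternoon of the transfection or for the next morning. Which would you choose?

The usual concern is that extra plasmid lowers reporter output, but your constant DNA total takes care of that.

I would think instead about how long a supposedly resting switch sits there before you flip it. Resting usually means working slowly, which can be enough to spoil a ratio. People building light-activated RNA editors meet this when their overexpressed enzyme edits in the dark, leaving illumination less to add.

Your reporter is likewise expressed without its stimulus. By morning, a stock of luciferase would probably dwarf the fresh synthesis caused by hormone. Even the control without phosphatase would then show little induction, leaving you hardly any response to dampen. You could dismiss a real inhibitor of the pathway.

Take the afternoon slot. An overnight rest gives brighter wells, but the higher background can cover most of the induction, even though the cells' endogenous targets still rise. Transfect in the morning and leave the washed cells at about 25°C for 6 hours. Divide each transfection into at least four mock and four treatment wells, add luciferin to 200 µM, and read every 5 minutes for an hour. Then add 1 µM trans-zeatin or mock and carry straight on, reporting both the ratio and the difference of the integrated signals.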